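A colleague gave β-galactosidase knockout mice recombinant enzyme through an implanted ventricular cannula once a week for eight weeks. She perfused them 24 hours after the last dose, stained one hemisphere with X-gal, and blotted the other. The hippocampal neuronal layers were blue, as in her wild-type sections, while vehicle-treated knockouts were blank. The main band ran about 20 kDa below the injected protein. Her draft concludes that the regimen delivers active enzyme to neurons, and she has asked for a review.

The conclusion is sound, and the collection time can stay. A 24-hour harvest is a concern when an animal has had just one ventricular dose. At that stage activity shows mainly around vessels, and neurons need about two days to stain, so successful delivery can look like failure. Such an experiment should be collected at 48 hours or beyond.

These mice had eight weekly doses. Enzyme from the earlier injections had ample time to reach neurons, and the final day's interval does not limit a claim about the whole regimen.

The slides can be read in the ordinary way. Color in the neuronal layers follows the wild-type pattern, and the blank vehicle controls argue against background activity. The smaller band is the size expected after lysosomal cleavage, which supports arrival in lysosomes. Because a homogenate mixes cell types, she should cite the sections for neuronal location and the blot for processing.

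I would approve the draft with the dosing schedule stated in the figure legend. No additional collection group is needed.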